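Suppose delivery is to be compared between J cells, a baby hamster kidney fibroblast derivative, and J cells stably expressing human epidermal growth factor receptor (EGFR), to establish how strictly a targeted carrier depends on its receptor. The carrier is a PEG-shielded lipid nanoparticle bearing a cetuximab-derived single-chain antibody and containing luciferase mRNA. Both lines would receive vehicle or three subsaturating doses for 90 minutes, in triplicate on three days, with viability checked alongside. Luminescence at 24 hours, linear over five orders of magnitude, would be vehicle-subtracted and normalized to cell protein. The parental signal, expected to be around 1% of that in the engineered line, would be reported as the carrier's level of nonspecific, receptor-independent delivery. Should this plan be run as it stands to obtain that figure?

Your measurement should be able to resolve a 1% signal. It lies well within five orders of linear range, provided it clears the vehicle background, and subsaturating doses avoid compressing the ratio. Protein normalization and viability checks cover differences in cell number and toxicity. Uptake through adsorbed serum lipoproteins or pinocytosis is no confound either, since that is part of the EGFR-independent delivery you want to count.

The harder step is calling all of the parental signal receptor-independent. J cells are a standard receptor-negative host because they lack the entry receptors for herpes simplex virus. That property says nothing about EGFR. They lack the human protein, but as hamster fibroblasts they may well express their own, and nothing you describe excludes it.

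This would be harmless if your antibody fragment could not bind hamster EGFR. Cetuximab's poor recognition of mouse EGFR is encouraging, but it does not settle the matter for hamster, particularly on a particle where many copies of the fragment can turn weak binding into appreciable uptake. The amount needed is also small. If endogenous receptor supported just 0.5% of the delivery seen in the engineered line, it would account for half of your reported figure. You could still conclude that human EGFR increases delivery about a hundredfold, but you would overstate nonspecific delivery twofold. Neither vehicle wells nor replication would reveal this, and at subsaturating doses both routes would rise roughly in proportion to dose.

Separating them requires removing EGFR recognition while keeping the particle surface otherwise the same, which simply omitting the antibody would not do.

So I would add one arm before running this: a matched particle carrying a nonbinding single-chain antibody at the same density, tested on both lines at the same doses. If the two particles give equivalent signals in parental cells, you can report your figure as EGFR-independent delivery. If the targeted one gives more, use the nonbinding particle's signal as that estimate, and describe the parental figure as delivery without human EGFR.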